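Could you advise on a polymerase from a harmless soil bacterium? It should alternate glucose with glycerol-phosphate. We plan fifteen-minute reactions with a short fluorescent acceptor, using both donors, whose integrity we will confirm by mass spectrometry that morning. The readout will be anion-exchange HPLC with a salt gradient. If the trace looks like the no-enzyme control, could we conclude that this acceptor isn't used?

Most people would worry about decomposed donors, but your morning check covers that.

My concern is that retention time is your only evidence of identity. Different molecules can arrive at the same place, and we then tend to see only the one we expected. Plasmid counters meet this when an opened circular plasmid lands on a linear plasmid's gel band, and two get recorded as one. In your assay, extended chains could be recorded as untouched acceptor, and you would reject a usable substrate.

There is a specific reason to suspect this. With galactose–glycerol-phosphate chains on CarboPac PA100, the neutral sugar shortens retention and the charged unit lengthens it, so five or more repeats can barely shift a short acceptor. Whether glucose balances in the same way on your column needs measuring.

Run the quenched reactions on 25% polyacrylamide, loaded with an equal volume of 2 M sucrose. Add no-enzyme, no-acceptor and single-donor lanes, image the tag, and stain with Alcian blue and silver. An acceptor-dependent ladder beyond the single-transfer product would establish extension despite the unchanged trace. Before trusting a blank gel, confirm that it resolves known short products. Use HPLC for short extensions only once you have shown that it separates them too.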